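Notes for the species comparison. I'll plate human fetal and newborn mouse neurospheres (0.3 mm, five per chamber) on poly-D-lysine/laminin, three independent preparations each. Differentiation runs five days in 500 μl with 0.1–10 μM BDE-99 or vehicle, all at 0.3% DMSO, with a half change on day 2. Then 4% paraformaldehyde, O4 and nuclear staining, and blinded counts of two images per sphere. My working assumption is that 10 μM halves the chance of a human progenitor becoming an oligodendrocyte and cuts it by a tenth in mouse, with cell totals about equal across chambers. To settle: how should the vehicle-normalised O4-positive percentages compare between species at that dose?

The readout is the number of cells bearing surface O4 antigen divided by the number of nuclei in the imaged fields. Normalising to each species' own vehicle removes differences in baseline oligodendrocyte yield and in any constant detection efficiency. What remains should track the relative chance of becoming an oligodendrocyte, unless treatment also changes which cells survive to be counted.

General toxicity over five days is the obvious alternative source of a lower count. However, killing all cell types equally lowers the numerator and denominator together, leaving the percentage unchanged. If there were no differentiation effect and only general toxicity, the chambers would show fewer nuclei, probably with condensed or fragmented ones, and an O4 percentage near the vehicle value. Losing enough cells to halve the raw O4 count would be conspicuous, and it contradicts the assumption of about equal totals. DMSO is matched throughout, so its own effect is included in the baseline.

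Selective death of young oligodendrocytes is harder to see, because they are a small minority and losing half would barely move the total. To produce the human result alone, it would have to remove about half of that lineage while sparing nearly everything else. Nothing given points to this, and the working assumption already specifies a change in fate. It would matter when arguing backwards from real counts to a mechanism, but it does not alter this prediction.

At 10 μM, the vehicle-normalised O4-positive percentage should therefore be about 50% in human cultures and about 90% in mouse cultures. The human reduction is about five times as large, and the human normalised value is a little over half the mouse value. The small mouse decrease may be indistinguishable from vehicle with three preparations, but the expected comparison stands.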